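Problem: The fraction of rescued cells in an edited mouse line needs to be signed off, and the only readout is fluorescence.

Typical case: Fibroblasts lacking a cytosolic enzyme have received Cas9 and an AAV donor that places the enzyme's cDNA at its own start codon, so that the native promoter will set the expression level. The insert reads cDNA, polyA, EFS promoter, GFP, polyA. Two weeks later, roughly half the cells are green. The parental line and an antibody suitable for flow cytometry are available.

Stain for the enzyme before signing off. With this layout, half a culture can be green while making essentially none. GFP has its own promoter, so it shows only that the donor is present. That promoter may also suppress the native one upstream, and the intervening polyA need not prevent this.

1. Stain edited, parental, unedited deficient and donor-only cells together.
2. Subtract the deficient cells' background from the enzyme-positive fraction, then divide by the GFP-positive fraction. Accept the GFP count only if the ratio is near one, and compare staining intensity with the parental line.
3. If the ratio is low, run junction PCR with one primer outside the homology arm. Frequent correct integration without enzyme calls for a new donor, and sorting will not help.
4. Rebuild the insert as cDNA without its stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. Both proteins then come from one transcript. Repeat the stain.

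Evidence for this failure comes from one human locus, and its mechanism is unconfirmed. Some loci tolerate two cassettes, so let the stain decide.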